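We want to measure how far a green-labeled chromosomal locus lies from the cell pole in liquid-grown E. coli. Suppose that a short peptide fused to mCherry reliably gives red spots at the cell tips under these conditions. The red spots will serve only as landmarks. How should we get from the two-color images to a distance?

A red spot arises wherever the whole fusion, peptide plus tag, accumulates. Its existence therefore cannot show that the peptide suffices. Indeed, TlsN forms polar foci in liquid-grown E. coli with mCherry but hardly any with monomeric superfolder GFP.

Our calculation, however, uses only the spot's position, and a landmark at the tip serves equally well whatever brings it there. With aligned channels, red center (x₁, y₁), green center (x₂, y₂) and pixel size p, the distance is d = p × √[(x₂ − x₁)² + (y₂ − y₁)²]. We keep the mCherry marker and compute d.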